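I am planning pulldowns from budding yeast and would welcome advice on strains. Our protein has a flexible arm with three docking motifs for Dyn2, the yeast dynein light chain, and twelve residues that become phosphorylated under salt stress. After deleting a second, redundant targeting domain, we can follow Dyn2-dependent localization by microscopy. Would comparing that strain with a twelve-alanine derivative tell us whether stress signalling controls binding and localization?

That comparison alone would be ambiguous, because alanine can damage a docking site whether or not its phosphate matters. Light chains of this family hold residues beyond the short anchor. With mammalian DYNLL1, a change five residues upstream can reduce binding and add to a defect in a neighbouring motif. You have three motifs across which to accumulate such losses.

Map each complete Dyn2 footprint first, preferably from a structure. The DYNLL1 allowance of the anchor, at least five upstream residues and a little downstream is only a starting guess, since its support is narrow and Dyn2 needs its own boundaries. Include uncertain positions.

Make one strain with only the outside sites changed. Make others with the inside sites changed one at a time and together. Compare them with the parent and an anchor-disabled strain, all without the redundant domain, watching for modest binding losses.

Do the pulldowns before and after salt treatment. If binding and localization fall together, test unphosphorylated recombinant fragments. Weaker binding by the mutant fragment shows that the substitution itself does harm.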